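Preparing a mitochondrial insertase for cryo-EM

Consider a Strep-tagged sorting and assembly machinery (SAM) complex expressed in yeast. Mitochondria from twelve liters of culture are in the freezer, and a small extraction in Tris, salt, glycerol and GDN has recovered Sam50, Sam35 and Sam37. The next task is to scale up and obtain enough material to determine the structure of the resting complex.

Put 200 mM arginine in the membrane suspension before adding detergent, and maintain it through affinity washing and elution. Otherwise, exposed barrel edges can join extracted complexes into inverted dimers with open gates. Sorting these out later costs material, and arginine's ability to separate them is unproven.

Keep everything cold and readjust the buffers to pH 8.0. Extract at about 10 mg/mL protein with 2% GDN overnight. Wash the Strep-Tactin resin in buffer containing 0.02% GDN and arginine, then add 2.5 mM desthiobiotin to elute. Size exclusion needs no arginine, only 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Concentrate to 5–6 mg/mL.

The shift toward monomers is partial and its generality is uncertain. Compare the concentrate with an untreated preparation on blue-native PAGE, verify the subunits by SDS-PAGE, and inspect class averages for remaining pairs.

For other targets, shortlist additives by their effects on thermal unfolding and aggregation. Then introduce each at extraction and let the native gel decide.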